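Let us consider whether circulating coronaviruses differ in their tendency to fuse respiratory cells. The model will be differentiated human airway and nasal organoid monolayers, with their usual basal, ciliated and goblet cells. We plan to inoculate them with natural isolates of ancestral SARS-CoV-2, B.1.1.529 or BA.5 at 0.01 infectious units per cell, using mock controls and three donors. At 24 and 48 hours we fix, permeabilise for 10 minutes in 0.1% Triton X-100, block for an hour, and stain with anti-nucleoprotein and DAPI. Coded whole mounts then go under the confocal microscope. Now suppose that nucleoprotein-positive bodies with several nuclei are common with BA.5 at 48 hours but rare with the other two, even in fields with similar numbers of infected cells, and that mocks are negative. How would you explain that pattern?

Let's start with where counting nuclei inside a stained body works best: flat cell lines, where nuclei lie side by side and cell outlines are easy to see. Our epithelium has tall, tightly packed cells with nuclei at several depths, and neither stain marks a boundary. Could we be reading separate infected cells as one?

In a projection, basal nuclei could appear inside an infected ciliated cell above them. Confocal sections let us resolve that, and stacking should affect all three viruses alike, so it hardly explains a BA.5 excess.

Touching neighbours are the more serious concern, and negative mocks say nothing about them. If BA.5 simply infected more cells, we would get more chance contacts, but the difference persists in fields with similar infected counts. BA.5 would therefore have to form much tighter clusters, with boundaries that stay invisible in individual sections, while the other two rarely did. That is possible, but all three should spread locally from such a low inoculum, so we would expect their clusters to fool us fairly often too.

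Our likeliest explanation is that BA.5 forms syncytia more readily in this epithelium, with spike on infected cells fusing them to their neighbours by 48 hours. We can confirm this by adding ZO-1 with E-cadherin or phalloidin and looking through the stacks for several nuclei within one continuous boundary. We should keep the claim to these cultures, since spike abundance, its processing and host proteases could all contribute, and rankings in cell lines may differ.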